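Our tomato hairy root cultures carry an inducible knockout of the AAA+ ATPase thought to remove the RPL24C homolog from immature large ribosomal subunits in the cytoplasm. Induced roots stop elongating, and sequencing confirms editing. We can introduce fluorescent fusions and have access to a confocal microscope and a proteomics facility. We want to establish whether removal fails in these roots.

Follow a normally nucleolar factor whose release depends on RPL24C removal. Tagging RPL24C itself can hide the defect. In Arabidopsis, RPL24C-YFP is already bright in the cytosol and dims there when release is blocked, although its yeast and human counterparts accumulate. Fluorescence counts free and bound molecules together, so it can fall while particles retain more protein.

1. Fuse YFP to the N terminus of the tomato counterpart of NOG1-1. Yeast Nog1 leaves particles only after the RPL24C equivalent does, so a block should strand it in the cytosol. BUD20-YFP is a fallback with only qualitative support.
2. Examine uninduced tips before expanding a line. Reject any reporter whose cytosol rivals its nucleolus. This choice matters most, because retention is easiest to see against a dark baseline.
3. Check that leptomycin B at 10 µg/mL retains the fusion in the nucleus. A reporter must shuttle to reach the stalled particles.
4. Image induced and control meristems at about three days, using identical settings so that intensities are comparable. If possible, identify knockout cells by loss of a second tag on the ATPase, since some cells may escape editing.
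5. Subtract background from mean cytosolic intensity and look for an increase beyond the variation among control roots. Treat (cytosol − background)/(nucleus − background) as supplementary, because nuclear loss alone raises it.
6. Isolate cytosolic 60S fractions on sucrose gradients and compare them by mass spectrometry, normalized to total signal. Callus at six days after induction is suitable in Arabidopsis and offers a starting point. Look for enrichment of the RPL24C, NOG1-1 and BUD20 homologs together, because other maturation defects could also move the reporter.

The Arabidopsis imaging evidence is thin, and the plant release order is inferred from yeast. Use steps 2, 3 and 6 to check that the approach carries over to tomato.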